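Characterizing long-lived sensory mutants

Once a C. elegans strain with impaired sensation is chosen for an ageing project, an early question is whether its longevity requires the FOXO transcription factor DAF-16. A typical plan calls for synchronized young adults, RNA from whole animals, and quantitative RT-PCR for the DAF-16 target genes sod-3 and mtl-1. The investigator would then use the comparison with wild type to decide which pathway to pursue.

Begin by crossing the strain to a daf-16 null, such as mu86. Measure the sensory mutation's proportional lifespan extension twice, against wild type and, in the double mutant, against the null alone. A diminished extension shows that DAF-16 is required.

Expression cannot substitute for this comparison. The longevity of daf-10(m79) at 20°C is mostly DAF-16-dependent, even though sod-3 and mtl-1 stay level in whole young adults. Other sensory strains may or may not share this behaviour, so test each one. Turn to other pathways when the extension persists undiminished without daf-16.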